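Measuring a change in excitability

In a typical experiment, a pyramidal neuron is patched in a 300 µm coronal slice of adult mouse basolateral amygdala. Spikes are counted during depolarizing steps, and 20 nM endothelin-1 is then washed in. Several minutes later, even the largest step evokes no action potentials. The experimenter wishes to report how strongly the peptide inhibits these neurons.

Complete silencing at this dose cannot be credited to neuronal receptors. Endothelin-1 contracts the vessels that survive in slices, and at 1 nM and upward recordings deteriorate and spikes disappear, probably because the tissue moves.

Repeat the experiment in fresh slices at 200 pM, made with 100 µL of 100 nM peptide per 50 mL. Recordings should then outlast 30 minutes, with firing reduced but present. Support for this exact limit is slim, so watch a large neighboring vessel and reduce the concentration if it narrows.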